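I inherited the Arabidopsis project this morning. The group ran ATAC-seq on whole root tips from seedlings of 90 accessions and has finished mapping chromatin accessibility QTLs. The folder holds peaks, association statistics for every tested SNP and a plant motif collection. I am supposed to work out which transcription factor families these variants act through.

These libraries come from nuclei of hair cells, cortex, endodermis and stele, all extracted together. An endodermal factor therefore accounts for only a sliver of my caQTLs. If I test across all peaks, unrelated caQTLs and idle motif matches could drown it out.

So I need each cell type's open regions. A public single-cell ATAC atlas of roots at this age can provide them, whatever its accession, since I only want coordinates.

Within each region set, I'll compare caQTLs with tested, non-associated SNPs from that very set. Taking controls from everywhere would just rediscover which motifs are common in endodermal enhancers.

I'll score both alleles, initially call a motif altered when the scores differ by more than 2, and vary that cutoff. Then I'll run Fisher's exact test on caQTL status against alteration, correcting over all motif and set pairs.

I don't know how much this will add in roots, so I'll keep a pooled run for comparison and for widely active factors. Any family I nominate will still need binding or mutant evidence.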